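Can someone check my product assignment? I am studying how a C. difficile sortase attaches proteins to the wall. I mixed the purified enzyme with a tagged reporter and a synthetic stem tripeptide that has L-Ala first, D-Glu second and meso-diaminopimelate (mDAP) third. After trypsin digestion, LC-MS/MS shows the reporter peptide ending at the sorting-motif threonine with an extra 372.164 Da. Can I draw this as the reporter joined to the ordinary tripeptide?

Yes, you can. Ala contributes 71.0371 Da, Glu 129.0426 Da and mDAP 172.0848 Da, which together match your shift.

That mass needs more care when an anchor has been cut out of intact cells. Stems released from C. difficile by the presumed amidase CD27L can lack L-Ala, through the action of either that enzyme or the cells' own hydrolases. Positions 2–4 then have the same formula as positions 1–3, with the alanine at the opposite end.

Your stem, however, is a synthetic tripeptide of known order. It has no fourth residue and never met a wall hydrolase, so draw it with L-Ala first.

Annotate the spectrum as you normally would. Losses of 71.037 and 200.080 Da correspond to Ala and to Ala plus Glu. Threonine-containing y ions shifted by 172.085 Da identify mDAP as the attachment residue. Make sure the reporter's own residues cannot explain those peaks, and take the stereochemistry from the specification of your synthetic material.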